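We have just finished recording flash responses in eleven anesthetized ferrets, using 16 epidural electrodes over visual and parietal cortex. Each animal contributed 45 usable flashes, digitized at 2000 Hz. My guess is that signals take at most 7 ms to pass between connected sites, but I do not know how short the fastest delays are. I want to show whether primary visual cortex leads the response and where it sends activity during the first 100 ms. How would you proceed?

Each flash sends activity along roughly the same pathways, on top of background activity that differs every time. Each voltage therefore reflects the recent past of other sites plus noise. A General Linear Kalman Filter tracks those dependencies, but your fine sampling gives it thousands of coefficients to estimate. Given all flashes at once and adaptation constants around 0.02, it can follow noise so readily that false links obscure the source.

The main decision is therefore to fit one flash at a time and average afterward. Shared connections survive while erratic ones are damped, at the price of some delay in the peaks.

Begin with 14 lags, which covers 7 ms at 2000 Hz, and go a little higher if information criteria conflict. Put the constants governing coefficient drift and noise covariance both between 0.02 and 0.05.

For every epoch, take the fitted matrices A_r(t), one per lag r, and compute A(f,t) = I − Σ_r A_r(t)exp(−2πi·f·r/2000). The influence of electrode j on electrode k, its squared partial directed coherence, is |A_kj|² / Σ_m |A_km|². Take the mean over your chosen band and all 45 flashes.

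Small residuals will not tell you whether this map is right. Instead, total the outgoing influence of primary visual cortex at its peak and subtract that of the best other site. Bootstrap this margin over ferrets and require a wholly positive 95% interval. Check also that the latency is physiologically sensible and that expected targets receive more than equidistant control electrodes. These settings have had little testing, so confirm that the map survives adjacent orders and constants.

I would consider a joint fit only if timing became crucial and you knew the delays. You would then antialias and resample to 500 Hz, using four lags and constants of 0.02–0.05, which risks losing the fastest exchanges. Constants near 0.001 at the original rate are a less established option that forfeits the quick tracking.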